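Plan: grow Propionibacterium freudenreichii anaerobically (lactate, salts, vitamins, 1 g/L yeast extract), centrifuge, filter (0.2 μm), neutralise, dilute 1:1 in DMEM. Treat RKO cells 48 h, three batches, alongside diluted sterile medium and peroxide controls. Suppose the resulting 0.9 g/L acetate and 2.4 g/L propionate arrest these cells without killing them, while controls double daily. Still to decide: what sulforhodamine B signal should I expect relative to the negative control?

Expect roughly 25% of the negative control signal after blank subtraction, or somewhat more if arrest takes several hours or the arrested cells enlarge.

Reasoning: sulforhodamine B stains the protein of fixed, attached cells, so it reports accumulated biomass. Controls double twice in 48 h and reach about four times their starting amount. Fully arrested cells stay near their starting amount, giving one quarter of the control. If they complete one division first, the figure is nearer 50%.

The negative control should be the diluted sterile medium, since it shares the halving of DMEM nutrients. Seed sparsely enough that it stays subconfluent and within the linear absorbance range.

Interpretation: a drop of about 75% is what arrest alone produces here, with no cells dying, so it should be reported as growth inhibition. Fix an extra plate at the time of treatment to mark the starting signal. Arrested wells should read at or a little above that value, whereas a lethal peroxide dose should fall below it.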